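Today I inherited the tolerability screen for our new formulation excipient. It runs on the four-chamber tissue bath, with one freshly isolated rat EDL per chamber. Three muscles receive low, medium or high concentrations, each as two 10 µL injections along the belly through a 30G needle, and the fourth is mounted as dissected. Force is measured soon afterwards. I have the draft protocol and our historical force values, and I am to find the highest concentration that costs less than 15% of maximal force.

My first question is what that 15% is measured against. Two lengthwise passes should cost about 30% even with an empty syringe, however small the needle looks beside the muscle. With the fourth chamber as my reference, every concentration could fail despite being harmless.

I need vehicle-injected muscles as the zero dose. I'll calculate loss as 1 − (excipient specific force ÷ vehicle specific force). If vehicle is 0.7 of untreated, my cutoff becomes 0.85 × 0.7, or about 0.6 of untreated.

That 0.7 is only loosely established, so I'll measure it first with untreated, dry-needle and vehicle muscles on matched schedules. I expect the untreated ones to match our records and the other two to match each other, as 20 µL of saline should make no noticeable difference. A weaker vehicle group would send me back to the solution and volume.

I'll write the pass count, length and direction into the protocol and score at 150 Hz, because twitches could miss the injury. My report will include absolute forces so the cost of delivery stays visible.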